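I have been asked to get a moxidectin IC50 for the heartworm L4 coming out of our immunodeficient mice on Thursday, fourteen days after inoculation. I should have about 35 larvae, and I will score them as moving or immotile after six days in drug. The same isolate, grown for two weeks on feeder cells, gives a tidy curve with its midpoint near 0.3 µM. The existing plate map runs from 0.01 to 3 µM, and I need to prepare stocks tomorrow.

If I reuse that map, I could end up with 35 wriggling larvae and no curve. Cultured L4 keep moving but are stunted, which probably makes them easier to paralyse. Mouse-reared ones can need a hundredfold more moxidectin or beyond, so I should expect tens of micromolar and extend two to three logs above our old IC50.

I will put five larvae each into vehicle and 0.3, 3, 10, 30, 60 and 100 µM. Tomorrow I will check the top doses for precipitate in complete medium. The vehicle must match the highest solvent level, and I will record concentrations as nominal.

The evidence for the size of this shift is thin, so I want cultured larvae alongside, with length and moulting noted for both groups.

I will fit percentage immotile at concentration C as bottom + (top − bottom) × C/(IC50 + C). If responses never reach 50%, I will report the IC50 as above my highest usable dose. If they cross it without levelling off, I will call the estimate approximate.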